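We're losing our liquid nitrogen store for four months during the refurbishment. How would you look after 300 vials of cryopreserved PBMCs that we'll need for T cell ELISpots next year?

I'd move them to another liquid nitrogen store, ideally split between two alarmed vapour phase tanks. Three hundred vials is only three or four boxes, so a neighbouring lab or biobank can probably fit them in. A monitored minus 150 °C freezer on backup power is equally good, and commercial storage is the fallback.

Avoid four months at minus 80 °C, which can reduce antigen-specific responses even when viability looks fine.

Move whole boxes in a charged dry shipper, preparing the inventory beforehand so nobody sorts vials in warm air. Keep each donor's timepoints together, splitting duplicate vials between tanks.

Send some control donor vials along too. Testing these before and after storage for recovery and CEF peptide responses will show whether anything changed. Move back once the refurbished store has held temperature for a fortnight.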